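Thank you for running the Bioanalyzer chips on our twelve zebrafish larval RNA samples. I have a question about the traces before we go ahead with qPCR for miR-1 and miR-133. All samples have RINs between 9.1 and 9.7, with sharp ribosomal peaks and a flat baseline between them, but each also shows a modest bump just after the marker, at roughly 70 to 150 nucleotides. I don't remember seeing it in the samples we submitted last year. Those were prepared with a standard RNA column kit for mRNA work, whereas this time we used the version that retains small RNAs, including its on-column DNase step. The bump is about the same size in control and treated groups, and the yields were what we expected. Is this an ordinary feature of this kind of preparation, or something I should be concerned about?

Yes, this is an ordinary feature of that preparation, and you can go ahead with the qPCR. The bump is mainly tRNA, at roughly 70 to 90 nucleotides, together with 5S rRNA at about 120 and some 5.8S rRNA at the upper end. Standard columns discard most RNA below about 200 nucleotides, which explains why you didn't see it last year. Degradation would instead give a raised baseline and weaker ribosomal peaks, and your traces and RINs show intact RNA.

The bump is a good sign that the kit retained small RNAs, although it doesn't measure the miRNAs themselves. At about 22 nucleotides, they run close to the marker and are too scarce to see on this chip. There is no need for another cleanup or chip.

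For the qPCR, 10 ng of total RNA per reaction is a good starting point for stem-loop RT, as both miR-1 and miR-133 are abundant in larval muscle. Use equal input throughout, include the usual no-RT and no-template controls, and normalize to two or three small RNAs that are stable under your treatment. Match the groups by developmental stage as well, since differences in muscle mass can shift both targets.

Please keep last year's samples out of any miRNA comparison, because that kit will have lost much of their miRNA.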